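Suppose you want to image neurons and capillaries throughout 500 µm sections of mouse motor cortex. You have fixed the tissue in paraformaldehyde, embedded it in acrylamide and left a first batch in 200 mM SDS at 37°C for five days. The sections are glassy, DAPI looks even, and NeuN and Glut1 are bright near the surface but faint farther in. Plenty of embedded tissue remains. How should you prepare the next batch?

Many of you will say to clear longer, because removing lipid lets antibodies in. I would cut back to two days. Under these conditions, labeling is best after one to two days and already shallower by three, probably because SDS damages epitopes. Neither glassy tissue nor handsome DAPI will warn you.

Then let each antibody settle the matter. Take sections from three mice and clear them for one, two or three days, changing nothing else. Stain at 5 µg/mL for just 18 to 24 hours, so that differences in penetration stand out, and image the whole thickness with identical settings.

In every plane, segment the labeled structures and subtract the mean intensity outside the mask from the mean inside. Where does that signal drop to half its maximum? You want that point deep, and you also want bright staining, since tissue that has lost epitopes consumes less antibody and can appear well penetrated.

Labs disagree about these timings, so trust your own curves, and confirm that a full three-day stain reaches the center.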